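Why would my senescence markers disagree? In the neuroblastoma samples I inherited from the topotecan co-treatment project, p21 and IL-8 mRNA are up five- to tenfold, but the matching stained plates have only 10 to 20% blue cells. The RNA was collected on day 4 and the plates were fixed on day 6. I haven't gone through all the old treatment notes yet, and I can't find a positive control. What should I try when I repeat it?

Most likely they don't really disagree. p21 and IL-8 rise within a day or two of DNA damage, whereas SA-β-gal often takes a week or more, and a strong bulk RNA signal can come from a minority of cells. The other candidates, in order, are these:

- The stain underperformed. Use fresh solution at pH 6.0, fix for only five minutes and incubate overnight at 37°C without CO2.
- The arrest was temporary, or unaffected cells overgrew the plate by day 6. Colonies among scattered flat cells suggest overgrowth, so check the old plates and retitrate topotecan if you see them.
- The co-treatment suppressed staining. Look in the notes for mTOR inhibitors or lysosomal drugs such as bafilomycin or chloroquine, even if they were washed out. The stain needs working lysosomes, and a day of bafilomycin can leave otherwise senescent cells pale a week later. Whether chloroquine does the same is uncertain.

For the repeat, run vehicle, each drug alone and the combination. Collect RNA and stain sister wells on days 4, 7 and 10, adding a 24-hour EdU pulse and keeping controls subconfluent. For a positive control, treat fibroblasts with 20 µM etoposide for 48 hours and stain a week later.

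A pale positive control points to the stain, rising blue counts to timing, and returning EdU to recovery. Large, arrested cells that are pale only in the combination suggest drug interference. If cells stay arrested but pale despite a good control, rely on lamin B1 loss and failure to regrow.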